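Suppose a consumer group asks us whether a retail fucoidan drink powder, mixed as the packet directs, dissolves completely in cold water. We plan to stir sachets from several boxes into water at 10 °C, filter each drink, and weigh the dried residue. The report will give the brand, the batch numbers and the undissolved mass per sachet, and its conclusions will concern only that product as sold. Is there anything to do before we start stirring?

Now, you will remember that a powder sold as fucoidan can have a believable molecular weight and carbohydrate infrared bands while mannitol is its only detectable sugar. That is why we confirm fucose and sulfate before crediting any result to fucoidan. But look at whom this report is about: a brand, as the shopper buys it. Whatever the sachet holds, its residue is the very thing we were asked to measure. An identity assay could not change that answer. So we stir, filter, dry and weigh, and we report the residue under the product's name.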